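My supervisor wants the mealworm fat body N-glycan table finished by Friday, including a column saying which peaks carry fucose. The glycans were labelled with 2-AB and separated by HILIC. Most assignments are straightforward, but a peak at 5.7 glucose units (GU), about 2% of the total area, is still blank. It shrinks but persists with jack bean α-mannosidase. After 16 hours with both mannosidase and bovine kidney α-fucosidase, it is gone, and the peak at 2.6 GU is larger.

A digest profile records every activity in the tube, including those missing from the label. Fucosidase purified from kidney may bring along as much as roughly 0.2% β-N-acetylglucosaminidase. Given a night, this could strip the terminal GlcNAc that shields a mannose arm, after which mannosidase would reduce the glycan to Man1GlcNAc2 at 2.6 GU. A defucosylated glycan can finish in the same place, so that growing peak cannot fill in my column. I need five things.

1. I will read the enzyme certificates and add the substrates of any listed side activities to my candidates.
2. I will set up four aliquots: untreated, glucosaminidase only, mannosidase only and fucosidase only. The glucosaminidase tube matters most, because sensitivity there, together with partial mannosidase resistance, points to terminal GlcNAc.
3. I will trace the products. Man4GlcNAc2 with an extra GlcNAc should move from 5.7 to about 5.2 GU. Removing core fucose also costs about half a unit, so the size of the shift is ambiguous.
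4. I will get the peak's mass, which decides whether it includes fucose (146.06 Da), extra GlcNAc (203.08 Da) or both. Linkage questions can wait until fucose is confirmed.
5. I will incubate our fucosidase with a GlcNAc-terminated standard lacking fucose, at my substrate amount and enzyme dose, for 16 hours. The contamination explanation is plausible but unproven, and lots differ. If GlcNAc comes off, I will repeat with recombinant fucosidase or a shorter incubation that still cleaves a fucosylated standard.

If Friday comes first, the row will read "mannosidase-resistant, possibly GlcNAc-terminated; fucose unconfirmed; disappearance may reflect contaminating glucosaminidase", and it will not count as fucosylated. Its abundance must come from the undigested run, since mannosidase has already eaten into it in the other.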